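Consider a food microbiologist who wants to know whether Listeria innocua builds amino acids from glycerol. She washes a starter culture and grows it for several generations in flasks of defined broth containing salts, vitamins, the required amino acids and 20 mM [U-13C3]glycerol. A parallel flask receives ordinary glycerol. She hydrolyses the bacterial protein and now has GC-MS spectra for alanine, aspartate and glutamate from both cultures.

Correct the spectra for natural isotope abundance, and calculate enrichment in the usual way. Percentage 13C excess is 100 × Σ(i × fᵢ)/n, where fᵢ is the corrected fraction of molecules carrying i labelled carbons out of n. The flask given ordinary glycerol should come out close to zero.

Glycerol labelling needs more care when the bacteria live inside host cells supplied with glucose. In Listeria-infected J774A.1 macrophages, as little as 2.5 mM glucose can leave both partners unlabelled, possibly because the host stops taking up the tracer. Those cells are therefore moved to glucose-free medium at infection and labelled for only about six hours.

Here the bacteria are in direct contact with the tracer, and the broth contains no glucose. There is also no host whose health would limit the incubation, so the experiment stands as performed. Clear excess in the three amino acids shows that glycerol carbon was used to make them. Amino acids supplied in the broth can be expected to carry little label.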